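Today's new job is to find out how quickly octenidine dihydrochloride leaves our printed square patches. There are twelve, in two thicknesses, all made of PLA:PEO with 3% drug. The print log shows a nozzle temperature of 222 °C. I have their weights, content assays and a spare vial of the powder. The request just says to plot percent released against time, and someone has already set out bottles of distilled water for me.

Those bottles can be my comparison arm. After printing that hot, octenidine may still kill bacteria yet hardly dissolve in water, making releasable drug look trapped. My main medium will be 2 wt% Tween 20, which can draw out most of the load from such blends. I'll take spare powder through the same extrusion and printing temperatures, measure its solubility in that medium at 37 °C, and allow at least triple the volume needed to dissolve one patch's drug. Little has been published, so I'll check its water solubility too.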